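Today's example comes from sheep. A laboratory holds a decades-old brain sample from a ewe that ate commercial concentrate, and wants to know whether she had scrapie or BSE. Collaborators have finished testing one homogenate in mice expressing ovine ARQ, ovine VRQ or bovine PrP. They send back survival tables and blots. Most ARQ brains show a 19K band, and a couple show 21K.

You may want to take a majority vote, or blame contamination. Resist both, because the mouse helps determine the band. BSE can emerge as 21K, scrapie can emerge as 19K, and two lines carrying identical PrP need not agree.

Ask instead which hosts the agent infects most readily. For each line, take the share of mice that became positive, leaving out negatives lost before day 100. Multiply by a score for how long the positives survived on average. Give 1.00 for under 200 days, step through 0.83, 0.67, 0.50 and 0.33 with each further hundred, and give 0.17 from day 600. If VRQ falls below both ARQ and bovine, suspect BSE.

Now return to the blots, one animal at a time. Mostly diglycosylated 19K in the bovine PrP mice strengthens that suspicion. You may rule BSE out only when ranking and blots both indicate scrapie. Disagreement, or weak transmission everywhere, leaves the question open.

This approach rests on sparse goat evidence, so check it against sheep BSE and scrapie references in the same lines.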